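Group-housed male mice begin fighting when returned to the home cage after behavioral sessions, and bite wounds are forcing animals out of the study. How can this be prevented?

The likeliest trigger is a mouse returning with unfamiliar odors to undisturbed cagemates. Put tested animals in separate holding cages, then reunite everyone together 15 to 30 minutes after the last finishes.

- Handle by tunnel, clean equipment between animals, and test males before females.
- Avoid cage changes on test days. At changes, transfer old nesting material, but not soiled litter, which can provoke aggression.
- Replace single-entrance shelters with extra nesting material, and house future cohorts as stable trios from weaning.

Watch for 20 minutes after reunion and check rumps and tails daily. Fresh wounds on rest days point to housing rather than testing. If biting persists, remove the aggressor, often the unwounded mouse, and have the veterinarian assess injuries. He can usually stay on study, with single housing recorded.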